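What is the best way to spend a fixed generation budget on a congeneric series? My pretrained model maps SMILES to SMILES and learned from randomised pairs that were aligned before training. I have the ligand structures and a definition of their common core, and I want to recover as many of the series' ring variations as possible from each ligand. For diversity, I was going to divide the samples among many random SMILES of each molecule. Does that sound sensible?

I would spend it on one string per ligand, written with the common core first. Your model probably treats early atoms as material to copy and late atoms as material to change. Random starts scatter that protection across the molecule, so much of your budget may go on keeping substituents and rewriting the core.

To find the string, keep permuting atom numbers with RenumberAtoms and exporting with canonical=False. Check your core match against _smilesAtomOutputOrder until the core occupies the opening positions, or ends as early as branching permits. Starting on a core atom is not enough by itself.

Then sample generously at temperature 1.2, abandoning strings that cannot become valid. Expect a few hundred draws to miss scaffolds that thousands would find. A forced core prefix is a smaller, optional improvement, as long as it locks nothing you want varied.

Evidence is sparse, and the recall advantage over random starts is unmeasured. Pilot canonical, random, core-first and forced-prefix inputs under sampling and beam search. Compare core retention and mean per-input recall of known Bemis–Murcko scaffolds, excluding each input's own.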